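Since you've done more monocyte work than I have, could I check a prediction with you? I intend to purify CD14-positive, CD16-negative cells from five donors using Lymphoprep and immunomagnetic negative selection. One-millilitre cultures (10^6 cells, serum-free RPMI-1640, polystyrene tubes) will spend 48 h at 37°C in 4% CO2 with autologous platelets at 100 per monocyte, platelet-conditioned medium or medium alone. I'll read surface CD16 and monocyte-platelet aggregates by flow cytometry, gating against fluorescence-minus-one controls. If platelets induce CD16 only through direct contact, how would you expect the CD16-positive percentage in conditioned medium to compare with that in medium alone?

The 48 hours without serum catches my eye, because you'll lose some monocytes, and factors released by platelets may keep more alive in the conditioned medium. Could that alone shift the percentage? It would need a sizeable CD16-positive population whose survival, relative to the negative cells, differed between those two media. You're removing the CD16-positive cells at the start, so there is little to enrich, and any spontaneous induction in culture should occur in both arms. Keeping more cells alive would mainly change how many events you collect. Dead cells can bind antibody nonspecifically, but ordinary live-cell gating deals with that, so I wouldn't change the prediction.

If induction really requires contact, conditioned medium lacks the signal, and I'd expect about the same CD16-positive percentage as in medium alone, compared within each donor. That shared baseline may well be above zero after two days. The clear rise should come in the tubes with whole platelets, along with plenty of monocyte-platelet aggregates.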